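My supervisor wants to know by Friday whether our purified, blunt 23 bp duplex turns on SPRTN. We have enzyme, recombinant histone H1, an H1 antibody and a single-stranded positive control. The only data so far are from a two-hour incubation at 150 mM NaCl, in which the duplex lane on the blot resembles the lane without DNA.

I can't call that negative. Duplexes like ours activate SPRTN chiefly to snip roughly 2 kDa from H1's C-terminus, and the shortened protein can blot as though untouched. An internal dye would mislead me equally. I'll attach Cy5 to a cysteine at the last position, remove leftover dye and repeat the time course. The released peptide is what I need to see, so I'll use Tris-Tricine, stop before the front escapes and scan whole lanes before staining. If that peptide accumulates above my no-DNA and no-enzyme controls, the answer is yes.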